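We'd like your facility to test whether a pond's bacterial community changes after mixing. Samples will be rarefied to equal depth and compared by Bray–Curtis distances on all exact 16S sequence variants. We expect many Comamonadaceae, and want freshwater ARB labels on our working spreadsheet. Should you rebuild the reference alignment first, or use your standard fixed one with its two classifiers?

Uneven sequencing depth is the familiar concern, and your rarefying handles it. The two classifiers do rely on one reference, so they could repeat each other's errors. Antibodies can likewise agree on a wrong protein band, probably because they recognise overlapping regions.

That may well happen in your spreadsheet. Curated alignments can mislead among close genera, and Lhab-A2 appears to mix *Limnohabitans* with *Polaromonas* relatives. To distort a result, however, those assignments must enter the calculation. Your distances use only the counts of exact variants, with no tree and no pooling by name. Renaming every row would leave them identical.

We'll use the standard alignment, attach the database labels as they stand, and run the before-and-after comparison on the variant table. Rebuilding would take longer and give you the same answer about mixing.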